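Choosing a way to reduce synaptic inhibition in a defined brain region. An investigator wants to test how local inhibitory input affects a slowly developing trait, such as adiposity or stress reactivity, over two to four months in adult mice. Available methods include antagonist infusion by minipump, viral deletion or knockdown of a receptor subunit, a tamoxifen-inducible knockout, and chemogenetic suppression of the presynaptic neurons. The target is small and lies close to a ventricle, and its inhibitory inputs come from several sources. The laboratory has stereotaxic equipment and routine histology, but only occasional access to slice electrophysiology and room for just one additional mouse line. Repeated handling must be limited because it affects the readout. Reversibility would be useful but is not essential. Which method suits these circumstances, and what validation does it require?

Local AAV-Cre deletion in a floxed receptor line is the best fit, provided a pilot shows that the neurons survive. It needs one surgery and one line, and reduces inhibition regardless of its source. Gabrg2 is the usual choice because γ2 supports synaptic GABA-A receptor clustering, although tonic and GABA-B inhibition will remain. The main risk is that months of disinhibition may injure or kill neurons, turning the experiment into a lesion study. In the paraventricular hypothalamus, adult γ2 deletion can do this within two to three months, and a lesion there itself causes obesity. Other regions may differ, and a healthy developmental knockout is no reassurance, since early loss may allow compensation.

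Start with 30 to 80 nl per side of a neuron-specific AAV-Cre-GFP at about 10^12 vg/ml. Inject slowly through a glass pipette, angled away from the ventricle, and wait ten minutes before withdrawing. Validate it in this order:

1. Pilot two or three doses and choose the lowest that covers the target, since Cre itself can be toxic.
2. Confirm subunit loss at three to four weeks by immunostaining or in situ hybridization against the deleted exon.
3. Use the limited electrophysiology to measure miniature IPSCs and cell-attached firing in about ten cells per group from at least three mice, repeating at the endpoint if possible.
4. Count neurons and stain for cleaved caspase-3, GFAP and Iba1 at about four, eight and twelve weeks, and at the endpoint if later. Count independently of GFP, since examining or recording only surviving labeled cells hides losses.
5. Include floxed littermates given GFP and wild types given Cre, and map every injection blind to outcome.
6. Watch for seizures, and weigh at cage changes. A phenotype that reverses direction or resembles a lesion of the region should prompt a check for cell loss.

If deletion harms neurons, use heterozygotes or partial knockdown with an AAV microRNA-based hairpin, and check survival again. Knockdown is also best when no floxed line is available, but needs two independent hairpins and a scrambled control.

Chemogenetic suppression with ligand in the drinking water is preferable when one input dominates and reversibility matters. Minipumps suit short studies, since they need replacing and drug can enter the ventricle. A tamoxifen-inducible knockout needs a second line with a region-specific driver, and tamoxifen itself alters adiposity.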